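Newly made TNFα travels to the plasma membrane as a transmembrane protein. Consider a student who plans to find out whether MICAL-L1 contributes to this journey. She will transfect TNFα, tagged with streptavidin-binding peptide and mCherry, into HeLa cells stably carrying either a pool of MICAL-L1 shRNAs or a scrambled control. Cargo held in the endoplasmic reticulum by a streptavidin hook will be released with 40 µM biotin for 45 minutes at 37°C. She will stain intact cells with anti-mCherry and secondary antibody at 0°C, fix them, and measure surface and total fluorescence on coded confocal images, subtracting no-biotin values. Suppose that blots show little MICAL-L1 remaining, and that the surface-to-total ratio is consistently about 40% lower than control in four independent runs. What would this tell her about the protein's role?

The assay measures how much of a synchronised wave of TNFα is at the surface 45 minutes after release. TNFα is a type II membrane protein, so a tag on its ectodomain faces outward on arrival. Staining intact cells at 0°C confines the antibody to that pool and halts endocytosis. Dividing by total mCherry allows for differences in expression, while the no-biotin subtraction accounts for background and leakage from the hook.

One concern is that the shRNAs silence another gene needed for secretion. The scrambled control does not reproduce their sequence-specific effects, and repeated runs with the same lines would repeat any such artefact. To explain the result, however, an unintended target would have to be both relevant to transport and suppressed enough to remove much of the surface signal. Off-target repression is usually modest, and pooling tends to dilute the contribution of each hairpin. By comparison, the intended target is nearly gone and is a Rab-binding, membrane-tubulating protein with a plausible role in carrier traffic. An off-target cause is possible but is the less likely explanation.

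Surface TNFα can also be lost through ADAM17 cleavage or endocytosis, so faster removal could resemble slower delivery. Cargo must first cross the Golgi, however, leaving only part of the 45 minutes for removal. Depletion would have to accelerate that loss substantially, and nothing given suggests that it does.

The result would therefore support the conclusion that MICAL-L1 contributes to efficient delivery of newly made TNFα to the plasma membrane in HeLa cells. It would not show that the protein is indispensable, since about 60% of the control signal remains, nor would it identify the affected step or distinguish a delay from a lasting block. Rescue with shRNA-resistant MICAL-L1 would strengthen the attribution, and a time course would show where the cargo is held up.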